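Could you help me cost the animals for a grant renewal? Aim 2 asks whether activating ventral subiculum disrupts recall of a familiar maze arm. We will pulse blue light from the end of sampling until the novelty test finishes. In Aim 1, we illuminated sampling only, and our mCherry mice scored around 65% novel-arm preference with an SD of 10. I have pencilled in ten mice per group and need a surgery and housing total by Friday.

Request money for a pilot first, and make the main cohort conditional on it. Your 65% belongs to the Aim 1 timing. With flashes continuing through recall, mCherry mice may show no preference at all.

Animals per group come to roughly 16 × SD²/D² for 80% power at two-sided 5%. If activation removes all preference, D is the control mean minus 50. Until you have suitable data, assume that mean is 50–55%. At 55%, you would be paying for 64 mice per group. At 50%, no budget would buy an answer.

Cost three pilot groups, all tethered and lacking opsin: unlit, lit during sampling, and lit on the Aim 2 schedule. Include opaque implant covers and flash habituation outside the maze, though neither is a proven fix. Evidence for the collapse is sparse, so your rig may escape it.

Release the main funds only if controls on the Aim 2 schedule are clearly above chance. Recalculate numbers from their mean and SD, then multiply by your cost per mouse. List rewarded T-maze alternation as a fallback, noting that it measures a somewhat different process.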